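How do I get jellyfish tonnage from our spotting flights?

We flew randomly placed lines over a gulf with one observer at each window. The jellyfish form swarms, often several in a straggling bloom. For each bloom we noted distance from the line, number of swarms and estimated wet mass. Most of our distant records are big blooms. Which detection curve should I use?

You may not need one. Observers can log a nearby bloom in pieces but a distant one whole, which looks just like missing small, faraway blooms. A curve, even with a size covariate, then adds jellyfish you already counted.

First plot total swarms and total mass in equal-width distance bands. If both stay level out to distance w, use a strip transect: density = mass within w/(2wL), where L is distance flown. If they fall too, narrow the strip or model detection. Report a relative index, since submerged jellyfish go unseen.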